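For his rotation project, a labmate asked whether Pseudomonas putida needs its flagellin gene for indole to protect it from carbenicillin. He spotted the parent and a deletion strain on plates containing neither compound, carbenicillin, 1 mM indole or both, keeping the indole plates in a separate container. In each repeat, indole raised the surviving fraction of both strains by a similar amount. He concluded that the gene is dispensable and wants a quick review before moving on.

A hasty test at one indole dose can label a gene essential for protection when its deletion has merely changed how much indole is needed. That risk arises when the mutant shows no protection, and it is handled by titrating both compounds for each strain. Here, the deletion strain was reproducibly protected at 1 mM, with the proper antibiotic-free controls. His ordinary reading is therefore right, and further concentrations are unnecessary. He should report that flagellin is not required for protection under these conditions and move on.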